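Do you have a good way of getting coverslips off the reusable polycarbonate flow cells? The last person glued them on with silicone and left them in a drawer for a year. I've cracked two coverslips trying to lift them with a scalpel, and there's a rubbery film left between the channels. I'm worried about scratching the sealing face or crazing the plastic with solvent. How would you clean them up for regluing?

Treat the coverslips as disposable and cut the silicone instead of levering the glass, which almost always breaks. The leftover film comes off best by rubbing.

1. Soak the cells for a few hours or overnight in warm water with mild washing-up liquid. This won't dissolve silicone, but it can help loosen the edges and lubricates the cutting.
2. Put on eye protection, dry the coverslip and cover it with tape to hold the fragments.
3. Work dental floss or fine fishing line under a corner and saw along the glue line. If the gap is too tight, try thin plastic shim, or let the taped glass crack and lift the pieces with forceps.
4. Push off thick residue with a plastic scraper or wooden stick, then roll off the film with a gloved thumb or a soft white eraser. A toothpick clears the channel edges and ports.
5. Wash with detergent, flush the ports, rinse well with deionised water and dry. A quick wipe with 70% ethanol is fine, but don't soak them.

Avoid acetone, toluene, xylene, chlorinated solvents and strong alkali, all of which attack polycarbonate. Skip commercial silicone removers too, unless the label specifically covers it.

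If the film won't budge or the face is already scratched, lay 1000 grit and then 2000 grit wet abrasive paper on a glass plate and lap the face lightly under water. Remove as little as possible, since it reduces channel depth. A matt finish seals well, and silicone fills fine scratches, but retire any cell with cracks around the ports or between channels.

To reglue, run a thin, continuous bead of fungicide-free, polycarbonate-compatible silicone along every ridge, using a syringe with a cut pipette tip. Press the coverslip on gently and cure for at least 24 hours. Before sterilising, pump dyed water through alternate channels, which reveals leaks between neighbours as well as to the outside.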